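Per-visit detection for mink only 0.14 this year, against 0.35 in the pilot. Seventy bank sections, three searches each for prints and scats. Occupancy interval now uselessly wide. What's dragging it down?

Most likely rain or higher water removed sign and covered the mud that takes prints. Next I would suspect less experienced surveyors or quicker searches, then a change of season. Mink may also be scarcer, particularly if there has been trapping or the pilot used prime sections.

Compare sections surveyed in both years, since similar detection there points to site selection. Then try the previous week's rainfall, river level, observer and date as detection covariates.

At 0.14, three searches find mink in only 36% of occupied sections, so reanalysis alone probably won't rescue the interval. Add two or three searches this season, after several dry days, checking bridges and ledges. At 0.35, five searches reach 88%. If sign stays scarce, switch to clay tracking rafts checked every week or two.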